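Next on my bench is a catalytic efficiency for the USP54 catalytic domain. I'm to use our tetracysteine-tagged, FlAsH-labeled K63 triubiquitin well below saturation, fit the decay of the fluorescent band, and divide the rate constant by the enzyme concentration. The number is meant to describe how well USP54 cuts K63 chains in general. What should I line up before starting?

That calculation would come out too low. FlAsH labeling slows USP54 on this trimer, where the bound dye might hinder cleavage, and using more enzyme would still give me the efficiency for an impaired substrate. First I need parallel Coomassie time courses of labeled, tag-only and native trimer in a shared buffer, at 3 µM chain and 300 nM enzyme. My fallback is TAMRA–maleimide on a unique cysteine at the proximal ubiquitin's C terminus, a usable substrate that must face the same test. I'll collect the kinetic series once I have fluorescent chains that behave like native ones.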